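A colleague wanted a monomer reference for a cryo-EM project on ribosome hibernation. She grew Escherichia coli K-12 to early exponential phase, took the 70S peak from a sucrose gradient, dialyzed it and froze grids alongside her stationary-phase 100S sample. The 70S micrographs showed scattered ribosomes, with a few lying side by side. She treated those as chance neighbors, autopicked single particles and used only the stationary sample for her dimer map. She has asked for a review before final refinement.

Start by checking how the organism makes its dimers, because that decides whether the 70S fraction is a fair reference. This is E. coli, which uses ribosome modulation factor together with short hibernation promoting factor (HPF), so her approach is sound.

The worry arises in bacteria with long-form HPF, such as Lactococcus lactis. That protein is a stable dimer, and a ribosome carrying it can sediment at 70S and probably capture a vacant partner afterward. In those species, a dialyzed 70S fraction can show abundant true dimers even when it comes from growing cells, and it cannot be assumed to be a dimer-free control.

Short HPF lacks the C-terminal dimerization domain responsible, and rapidly growing E. coli makes little ribosome modulation factor. A few adjacent particles are what ordinary crowding on a grid produces.

She should go ahead with routine 2D and 3D classification, refine the 70S particles as her monomer reference, and build the dimer map from the stationary sample. She needs neither a deletion strain nor a second gradient.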